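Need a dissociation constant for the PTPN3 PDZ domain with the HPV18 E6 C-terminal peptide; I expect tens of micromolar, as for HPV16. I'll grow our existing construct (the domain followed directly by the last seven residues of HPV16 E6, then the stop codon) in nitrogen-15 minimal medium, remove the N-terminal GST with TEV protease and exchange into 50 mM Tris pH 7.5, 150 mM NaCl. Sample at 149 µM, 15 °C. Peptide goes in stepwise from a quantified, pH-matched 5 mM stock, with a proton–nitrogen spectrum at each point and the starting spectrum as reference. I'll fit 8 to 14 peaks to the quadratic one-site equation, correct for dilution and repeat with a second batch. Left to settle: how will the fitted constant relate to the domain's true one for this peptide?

The fit assumes that the starting protein has an empty groove. TEV removes the GST, but the construct still ends in the HPV16 E6 sequence with a free carboxylate, which is itself a ligand for this domain. Seven directly attached residues may be too short to reach their own groove, but they can bind a neighbour's. The buffer, isotope label and pH-matched additions should matter little by comparison.

This self-association would be negligible only well below the tail's dissociation constant. Taking that as roughly 30 µM, simple mass action at 149 µM puts about two thirds of the grooves in a bound state before any peptide is added. A dimer with both tails exchanged, or any intramolecular binding, could raise that further.

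The HPV18 peptide must therefore displace a competitor. The reference spectrum is already largely that of a complex, so shifts will partly report exchange of one similar ligand for another and may be small, with initially broad lines sharpening as oligomers dissociate. The quadratic equation accounts for peptide depletion but not competition. It may still fit acceptably, and a second batch will reproduce the bias.

The fitted constant will be an apparent value larger than the true one, understating affinity by roughly severalfold and possibly tenfold or more. No reliable correction follows from this titration alone. The remedy is to express the domain without the E6 tail, checking that its new C-terminus is not a PDZ-binding motif, and titrate that protein, ideally with the HPV16 peptide measured alongside.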